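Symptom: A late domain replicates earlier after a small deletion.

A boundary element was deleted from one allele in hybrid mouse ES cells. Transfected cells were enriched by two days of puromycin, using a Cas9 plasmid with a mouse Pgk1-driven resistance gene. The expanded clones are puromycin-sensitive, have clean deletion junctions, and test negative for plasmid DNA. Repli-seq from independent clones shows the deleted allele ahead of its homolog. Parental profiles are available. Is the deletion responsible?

Diagnosis: It probably is, provided the difference survives the ordinary parental correction.

Selection markers confuse this assay when they stay integrated at the locus. Mouse PGK can then pull a late region earlier, probably through transcriptional elongation, which is why a permanent marker should normally use human PGK and a short, terminated transcript. Here the resistance gene was on a transient plasmid. The junctions, plasmid test and drug sensitivity all show that it is gone, so the origin of its promoter has no bearing on the result.

Action: Continue with the standard analysis.

1. Calculate log2(early/late) separately for each allele in 50-kb bins.
2. Subtract the intact homolog from the deleted allele.
3. Subtract the corresponding difference in parental cells, since homologs may differ before editing.
4. Test individual bins across biological replicates, and average over the domain.

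If the advance exceeds replicate variation and the clones agree, attribute it to the deletion. There is no need to swap promoters or build a marker-only line.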